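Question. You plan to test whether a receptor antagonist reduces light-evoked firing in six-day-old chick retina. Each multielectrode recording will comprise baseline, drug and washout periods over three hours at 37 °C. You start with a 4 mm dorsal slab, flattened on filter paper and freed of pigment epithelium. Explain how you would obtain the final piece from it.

Model answer. The final cut is a physical disturbance delivered shortly before a supposedly resting baseline. Living cells react to such disturbances, so the baseline may describe their reaction. Freshly replated bone precursor cells, for instance, activate a stress signal for hours without any drug, which can obscure a treatment's effect.

Here cutting takes the place of replating, and the reaction is spreading depression, a depolarising wave that crosses bird retina at a few millimetres per minute. It lowers light responses, leaving the antagonist little to reduce, so an active drug could appear ineffective.

Corners tend to trigger these waves in chick retina, although the evidence is observational. Working in oxygenated, high-magnesium Ringer, I would select an area that never folded and cut a piece 2–3 mm across, or smaller if needed to exclude a fold. I would round every corner, add no notches or slits, transfer it on a spoon, and trim away any forceps marks along a smooth curve.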